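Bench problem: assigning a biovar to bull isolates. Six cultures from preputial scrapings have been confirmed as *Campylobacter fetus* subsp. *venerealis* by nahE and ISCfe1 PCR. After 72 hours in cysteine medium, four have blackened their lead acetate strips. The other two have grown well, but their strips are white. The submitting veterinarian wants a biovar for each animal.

**Interpretation.** The four positives are biovar intermedius. Mark the other two as pending, because about a fifth of intermedius isolates are still negative at 72 hours. Good growth does not exclude slow H₂S production.

**Remedy.** Keep both cultures microaerobic at 37 °C in a sealed container and read them again at five days, when most slow producers will have appeared. Blackening indicates intermedius, provided the uninoculated control stays clean. If that control darkens, suspect contamination and repeat the test.

**If the strip stays white.** Run the L-cysteine transporter PCR, which can also replace the wait. A 714 bp product indicates intermedius, and a 310 bp product indicates venerealis. If PCR shows intermedius, favour it and report both findings. Without PCR, report presumptive biovar venerealis. Always state the method and incubation time.

**Cautions.** Support for the five-day reading is limited and does not cover other media or longer incubation, so compare your own readings with PCR. Notify the veterinarian of all six infections now, since both biovars cause bovine genital campylobacteriosis.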